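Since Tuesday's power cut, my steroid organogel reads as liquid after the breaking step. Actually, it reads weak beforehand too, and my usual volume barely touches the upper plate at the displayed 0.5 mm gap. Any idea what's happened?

My best bet is that the rheometer lost its gap zero in the power cut, so the real gap is larger than the displayed 0.5 mm. Your usual volume then underfills it, which lowers the apparent modulus, and the breaking step can sever what little contact remains so that the sample reads as liquid.

1. Clean both plates, reseat the geometry and check that the software has the right one selected, since a restart can restore defaults. If it has an air bearing, confirm that the air pressure is back to normal before touching the spindle.

2. Check that the temperature control and circulator restarted, because a warm plate also weakens the gel. Allow about 15 minutes at your test temperature, tare the normal force and zero the gap. Then repeat the inertia calibration and mapping or motor adjustment.

3. Go to 0.5 mm and test the fill with a measured volume of oil. You need about 0.16 mL for a 20 mm plate, 0.25 mL for 25 mm or 0.63 mL for 40 mm. If that fills it to the rim, the gap is about right.

4. Measure a viscosity standard, which should come within about 5% of its certified value at that temperature.

5. Load fresh gel, trim it, allow your usual rest and repeat the test, comparing the initial G′ and recovery with a run from before Tuesday.

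If the fill is still short or the zero shifts between attempts, restart the instrument fully and check the gap gently with a plastic shim of known thickness. A persistent mismatch needs a service call. If the fill and standard are right but the gel remains weak, make a fresh batch, especially if this one was in a fridge or incubator that lost power.

Don't compensate by adding more gel, as the software would still calculate with the wrong gap. Anything measured since Tuesday should be rerun, so warn the other users too.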